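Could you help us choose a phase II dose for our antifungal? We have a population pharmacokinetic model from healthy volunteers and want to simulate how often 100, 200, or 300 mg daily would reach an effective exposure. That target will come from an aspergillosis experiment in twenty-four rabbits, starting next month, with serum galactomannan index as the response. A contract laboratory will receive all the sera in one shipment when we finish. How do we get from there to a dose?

Some rabbits have high serum galactomannan before they are ever infected, and it stays high. They mimic drug failure, which can inflate your target and therefore your human dose. Baseline subtraction cannot reliably uncover a masked response, and late exclusion depletes groups, so arrange early assays with results returned before allocation.

1. Budget to screen 24/(1 − p) animals, where p is the ineligible fraction. Losing a third would mean thirty-six on average, plus a margin. That fraction is uncertain, the cause is unknown, and screening has not been formally evaluated, so let your first batch guide purchases.

2. Test during acclimatization, ahead of catheter placement. Set the cutoff in advance, beginning with 0.5 and verifying it in your uninfected rabbits. Resample positives and replace those confirmed.

3. Retest in the last day before inoculation, and hold randomization until the laboratory reports. If positives turn up, assay feed, bedding, fluids, and antibiotics.

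4. Collect serum before dosing, at one- to two-day intervals, and at euthanasia. These tubes can travel together, coded. New positivity after inoculation never justifies exclusion.

5. Should a baseline-positive rabbit be dosed anyway, retain its pharmacokinetics and omit its galactomannan. Decide blind to treatment and list omissions by arm.

6. Estimate individual exposure, final index, and area under the index curve with a linked pharmacokinetic-pharmacodynamic model. Fit both responses to E = E0 − Emax × X^H/(X50^H + X^H), where E0 is the untreated response, Emax the greatest reduction, X exposure, X50 the half-maximal exposure, and H the slope. Select the exposure measure by dose fractionation.

7. Verify that controls rise from low values, review baselines and lungs before calling flat, high curves failures, and rerun the fit with omitted animals included.

8. Anchor the target to a licensed drug's effect at human exposures. Then simulate each candidate dose, allowing for species differences in protein binding, and compare the proportions reaching the target within safety limits.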